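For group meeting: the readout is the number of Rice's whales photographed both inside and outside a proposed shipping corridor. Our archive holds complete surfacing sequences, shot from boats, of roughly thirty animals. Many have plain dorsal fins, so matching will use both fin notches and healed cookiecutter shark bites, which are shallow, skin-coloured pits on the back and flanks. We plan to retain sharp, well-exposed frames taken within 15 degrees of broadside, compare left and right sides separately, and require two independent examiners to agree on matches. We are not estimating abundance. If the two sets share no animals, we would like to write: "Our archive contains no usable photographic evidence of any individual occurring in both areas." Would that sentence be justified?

If no whale in the archive used both areas, we'd get two sets with no matches. But suppose one was photographed in both. How might we miss it? Examiner oversight is possible, though thirty animals are few enough to compare exhaustively, and a disputed match would at least be noticed. We might have only its left side inside and its right side outside, but for a plain-finned animal that really would leave no usable evidence. Whales crossing unphotographed don't hurt either, since the sentence is only about the archive.

So what matters is whether the archive could hold a match that the examiners never see. Notches show in outline, and broadside frames suit them well. The plain-finned whales, though, depend on pits the same colour as the surrounding skin. Those show through shading and distorted reflections, which depend on the angles between sun, wet skin and camera. A sharp, well-exposed broadside frame in flat light could make a pitted flank look smooth. A moment later, as the whale arches or angles away, the same pits could stand out in a frame we'd reject for exceeding 15 degrees.

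Would that frame be too distorted to use? At 30 degrees off broadside, lengths along the body shrink by only about 13 percent, so a scar pattern should remain recognisable. And a second examiner can't rescue this, because both receive the same filtered pictures. I don't know that such matches exist, but with many plain fins and complete sequences on file, there is a real route to getting zero while holding usable evidence.

So the sentence wouldn't be justified under the present filter. I'd go back through the complete sequences and select frames by how clearly they show the marks, including oblique and glinting views, then match them with the same side-specific, two-examiner rules. If the sets still share no animals, write the sentence.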